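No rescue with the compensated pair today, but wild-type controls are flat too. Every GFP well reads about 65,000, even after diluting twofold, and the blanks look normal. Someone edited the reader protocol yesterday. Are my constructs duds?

Your constructs are probably fine, because this looks like detector saturation. A 16-bit reading tops out at 65,535, so anything brighter gives the same number, even after a twofold dilution if it is far enough over. With the wild-type controls flat too, this run says nothing about rescue.

My bet is that yesterday's edit raised the gain. Compare the protocol with the settings saved in your last good data file and restore those. If the gain is unchanged, look for a longer integration time, wider bandwidths, or a change in read height or top versus bottom optics. Blanks can still look unremarkable if they started very low.

The quickest check is to reread the plate at lower gain. If you have no old settings, adjust on the brightest well, usually the fusion without sRNA, until it reads about 40,000 to 50,000, and fix that gain for the whole experiment. Leave more headroom for a growth curve. A twofold dilution series of that culture should then halve at each step after blank subtraction. If it still hits the ceiling, dilute ten- to twentyfold in PBS, or try another reader or a flow cytometer.

The saturated numbers can't be recovered. Today's plate will do for setting the gain, but use fresh cultures in triplicate for the real comparison if it has been sitting around. Include all four combinations of wild-type and mutant sRNA and target, each fusion with empty vector, and cells without GFP. Subtract the blanks, divide by OD600 and correct for autofluorescence, then compare each fusion with its own empty vector control, since the target mutation can change expression by itself.

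Judge the compensated pair only once the wild-type pair regulates again. Save your own named copy of the protocol, and tell the other users, as their plates since yesterday may be affected too.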